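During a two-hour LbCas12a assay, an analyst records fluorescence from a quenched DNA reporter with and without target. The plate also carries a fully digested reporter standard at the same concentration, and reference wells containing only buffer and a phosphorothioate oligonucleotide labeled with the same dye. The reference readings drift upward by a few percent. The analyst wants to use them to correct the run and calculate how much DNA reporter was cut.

A calculation from raw readings against a single starting baseline would count measurement drift as cleavage. The reference can correct this, provided that its own state is constant.

That assumption can fail when a reference shares a well with activated LbCas12a. The enzyme cuts even fully phosphorothioate or 2′-O-methyl strands, and partial locked nucleic acid (LNA) only slows or steers it. A strand in that position needs LNA throughout, along with a survival check of your own, since the evidence is slim and laboratories report differing results. Here, however, the reference wells hold only buffer and oligonucleotide. No Cas12a reaches the strand, so ordinary normalization is appropriate.

Write each blank-subtracted reading as M(t) = g(t)S(t), where S is the underlying signal and g is a shared drift factor, defined as 1 at the start. For the reference, S is constant, so its reading R gives g(t) = R(t)/R(0). The corrected signal in any other well is therefore M(t)R(0)/R(t).

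A reaction with cleaved fraction c contains both intact and cut reporter, giving F = F0 + c(Fmax − F0). The procedure follows directly:

1. Subtract the buffer blank from all readings.
2. Average the reference wells at each time, checking that the replicates move together.
3. Divide that average by its starting value to obtain g(t).
4. Divide the target, no-target and digested-standard readings by g(t), giving F, F0 and Fmax respectively.
5. Check that the corrected standard is flat, as expected if the drift is shared.
6. Calculate c = (F − F0)/(Fmax − F0), and report the spread among replicates.

When all three readings come from the same time point, the shared factor cancels from c, which provides a check on the arithmetic. The analyst can keep the existing phosphorothioate reference.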